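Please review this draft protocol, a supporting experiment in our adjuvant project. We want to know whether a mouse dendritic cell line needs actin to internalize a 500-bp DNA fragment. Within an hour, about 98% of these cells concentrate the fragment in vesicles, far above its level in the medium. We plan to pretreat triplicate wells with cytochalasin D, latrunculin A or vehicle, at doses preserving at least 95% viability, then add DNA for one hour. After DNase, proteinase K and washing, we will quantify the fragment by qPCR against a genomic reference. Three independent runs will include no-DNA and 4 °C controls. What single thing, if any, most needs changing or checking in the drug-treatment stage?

We start with what could falsely lower the signal in treated wells. Cell death is largely excluded by 95% viability. Both drugs can round cells up and loosen them, but the genomic reference corrects for cell loss, and with 98% of cells taking up DNA we are unlikely to wash away a special subset responsible for uptake. An off-target effect is also unlikely to be shared by two unrelated compounds, one capping filament ends and the other sequestering monomers. So we could interpret a drop with both drugs.

Next we ask what could keep the signal falsely high. Surface-bound DNA is addressed by DNase, proteinase K and the 4 °C control. Both drugs are reversible, but the protocol adds DNA after pretreatment with no washout, so we take them to be present throughout the hour.

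That leaves whether the doses actually disrupt actin. Our only stated criterion is viability, which an ineffective dose would pass perfectly. Using two drugs protects us against one bad stock, but less well against underdosing when both were chosen by the same rule. This would matter little if we could count on strong inhibition. However, concentration in vesicles far above the medium is compatible with receptor-mediated capture as well as macropinocytosis, and clathrin-mediated uptake in mammalian cells can continue with little actin assembly. Unchanged or partly reduced uptake is therefore a realistic outcome, and we could not tell an actin-independent route from incomplete inhibition.

The main risk is thus a false conclusion of actin independence, and the one thing we should check is that the chosen doses work in this line. We stain parallel wells with phalloidin at the end of the full drug exposure, confirm that normal actin structures are disrupted relative to vehicle, and otherwise run the protocol as drafted.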